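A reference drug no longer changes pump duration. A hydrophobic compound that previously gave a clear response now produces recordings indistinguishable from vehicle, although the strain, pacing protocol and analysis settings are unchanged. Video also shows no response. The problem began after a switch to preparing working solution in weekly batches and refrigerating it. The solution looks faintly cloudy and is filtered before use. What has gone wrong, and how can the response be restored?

Most likely the compound is precipitating in the cold and you are filtering it out, so the worms receive little more than vehicle. The cloudiness and the timing both point that way. Adsorption to the filter or storage tube may add to the loss, while degradation over the week is less likely.

Discard the batch and go back to making working solution just before use. Dissolve the compound fully in DMSO, or the solvent that worked before, and freeze single-use aliquots. Thaw one, check for crystals, and add it to room temperature buffer while vortexing. Keep the final DMSO at its previous level, ideally 0.1 to 0.5%, with a matched vehicle control. Filter the buffer before adding the drug, and use glass where practical.

To confirm, compare vehicle, the old filtered batch, fresh unfiltered solution and fresh filtered solution on the same day, with about ten worms each. If both fresh solutions work, storage was responsible. If only the unfiltered one works, the filter is also removing drug.

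If fresh solution turns cloudy, lower the concentration and try a longer exposure, since warming or sonicating may clear it only temporarily. If it is clear but inactive, make a new stock from powder, then try a new lot. Repeat any experiments that used the refrigerated batches, because their true doses are unknown.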